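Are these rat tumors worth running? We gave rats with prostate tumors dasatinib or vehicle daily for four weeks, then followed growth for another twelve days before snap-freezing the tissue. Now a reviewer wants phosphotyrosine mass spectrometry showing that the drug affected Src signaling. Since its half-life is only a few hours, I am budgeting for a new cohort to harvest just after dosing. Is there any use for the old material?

Run the frozen tumors before ordering rats. After weeks of dasatinib, phosphorylation can stay reduced for one to three weeks, long after plasma clearance, even in growing tumors without a consistent RNA response. Normalize loading to the immunoprecipitation supernatant, since centering on phosphopeptides could hide a broad drop, and calculate log2(treated / mean vehicle) per site. Expect Src family kinases, their substrates and other targets such as DDR1 to fall together. The evidence is limited and comes from mouse xenografts, so let your vehicle comparison establish whether this holds in rats.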